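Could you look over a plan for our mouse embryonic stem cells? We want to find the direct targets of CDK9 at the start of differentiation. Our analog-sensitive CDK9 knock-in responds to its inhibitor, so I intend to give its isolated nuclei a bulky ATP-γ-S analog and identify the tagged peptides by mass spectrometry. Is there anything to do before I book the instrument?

Check labeling first, because successful inhibition doesn't guarantee it. In HCT116 nuclei, knock-in CDK12 misses its known substrate, while extra analog-sensitive kinase recovers it and roughly quadruples the candidates. That benefit is unproven in your system.

Label equal amounts of knock-in and wild-type nuclei, alkylate, and blot for thiophosphate ester beside a positive control. If the knock-in barely exceeds wild type, or pilot mass spectrometry misses detectable known substrates, express additional analog-sensitive CDK9, confirm cyclin T binding and validate hits without overexpression. Otherwise, map with the line you have.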